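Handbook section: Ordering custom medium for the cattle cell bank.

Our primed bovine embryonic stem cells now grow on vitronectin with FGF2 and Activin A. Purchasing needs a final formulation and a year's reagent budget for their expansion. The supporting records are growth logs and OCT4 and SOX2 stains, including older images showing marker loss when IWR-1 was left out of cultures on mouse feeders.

1. Retest IWR-1 on vitronectin before ordering. It appears to counter feeder-derived WNT, so the older images cannot settle this formulation.
2. Carry two lines for four to five passages with 2.5 µM IWR-1, 3 µM CHIR99021, both or neither. CHIR99021 activates WNT, revealing whether the cells remain sensitive.
3. Include withdrawal on feeders as a positive control. Expect OCT4 and SOX2 to disappear only there and under CHIR99021 alone.
4. Check every line, because experience elsewhere is mixed.
5. Budget for IWR-1 until long-term stability, karyotype and differentiation pass without it, since staining cannot establish these.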